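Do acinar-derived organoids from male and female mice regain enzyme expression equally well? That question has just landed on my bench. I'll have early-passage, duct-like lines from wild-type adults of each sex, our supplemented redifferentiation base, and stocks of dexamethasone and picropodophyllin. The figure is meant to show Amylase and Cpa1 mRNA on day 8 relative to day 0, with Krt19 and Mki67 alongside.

Before comparing sexes, I need conditions that let either one recover properly. If I keep topping up the drugs for eight days, the big late increase in enzyme transcripts won't come, and I could end up comparing two suppressed groups. Past the fourth day, both compounds depress Amylase, and dexamethasone depresses Cpa1 too. Krt19 and Mki67 would still fall, making it easy to believe that all was well.

Every line will therefore get 10 µM dexamethasone and 0.2 µM picropodophyllin for just four days. Then I'll exchange the medium completely for base, still containing nicotinamide and the other supplements, and culture for four more. Only the enzyme genes will count toward recovery, with each mouse as one replicate.

I shouldn't write in the legend that maturing cells become sensitive to the drugs. That is one candidate explanation, and plain overexposure is another. Taking the drugs away helps whichever is right. I'll start all the lines on a Thursday and move them together to base alone on Monday.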